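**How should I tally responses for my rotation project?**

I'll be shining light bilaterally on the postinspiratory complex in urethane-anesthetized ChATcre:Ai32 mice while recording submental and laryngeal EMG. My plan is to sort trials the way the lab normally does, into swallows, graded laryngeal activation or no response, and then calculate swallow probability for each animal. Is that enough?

A swallow peaks in the submental muscles before the laryngeal muscles and keeps its duration whatever the pulse length, whereas graded laryngeal activation follows the light. That difference is what makes your lab's categories work, and they are enough here.

An extra category is needed when viral delivery leaves reduced, uneven ChR2 expression in this region. Under urethane, those mice can show bursts in both channels that peak in the larynx first and lengthen with the pulse, probably because too few cells, or mostly cells on one side, are recruited. Such bursts have to be reported as ambiguous.

Your animals are ChATcre:Ai32, so their ChR2 comes from the genetic cross and does not depend on how well an injection takes. The ordinary division into swallows and graded laryngeal activation holds in that line. You have no transfection to map and no reason to add one-sided or dimmed stimulation.

Score the trials as your lab normally does, and divide each mouse's swallows by the number of pulses it received.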